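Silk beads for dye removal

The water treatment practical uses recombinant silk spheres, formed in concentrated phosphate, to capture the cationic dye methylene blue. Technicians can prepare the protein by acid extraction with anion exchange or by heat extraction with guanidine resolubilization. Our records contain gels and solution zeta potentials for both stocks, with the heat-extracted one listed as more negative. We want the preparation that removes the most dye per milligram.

1. Prepare spheres identically from both stocks. Acid silk spared guanidine can be less negative when dissolved yet more negative once assembled.
2. Measure sphere zeta potential in 10 mM NaCl, since the dye binds to finished particles.
3. Shake 1 mg overnight with 1 ml of 25 µg/ml dye, and select by dye removed per milligram. The acid route's advantage is tentative for doxorubicin and needs confirming for methylene blue.
4. Retest if you add a guanidine treatment, because it yields smaller, smoother spheres whose capacity is unknown.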